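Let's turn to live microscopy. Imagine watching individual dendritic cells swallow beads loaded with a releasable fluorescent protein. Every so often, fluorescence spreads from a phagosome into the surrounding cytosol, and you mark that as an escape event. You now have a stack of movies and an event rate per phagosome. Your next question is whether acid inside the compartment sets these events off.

Most people would add bafilomycin and call an unchanged rate pH independence. Yet even half a micromolar can leave enough acid for escape, so you could claim only that strong acidification seems unnecessary.

This isn't seen consistently across laboratories, so look for yourself. Film acid-sensitive beads and compare each phagosome with its own first frame, as well as with vehicle. In parallel dishes, maintain the least ammonium chloride that flattens those traces, check that your cargo remains detectable, and count events again. Calling acid dispensable takes continued escape under both treatments, with verified neutralisation.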